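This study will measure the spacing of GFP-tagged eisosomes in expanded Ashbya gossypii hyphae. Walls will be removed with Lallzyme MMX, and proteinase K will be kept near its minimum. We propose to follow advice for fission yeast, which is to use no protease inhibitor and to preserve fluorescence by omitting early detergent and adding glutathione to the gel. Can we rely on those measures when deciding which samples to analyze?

These measures address real problems in fission yeast. There, PMSF during Lallzyme treatment causes failed, partial or distorted expansion at 3 U/ml proteinase K, and early Triton can waste about a third of an mScarlet-I fusion's signal. Minimal proteinase K, delayed detergent and glutathione together can about double that fusion's retention, although glutathione's share is modest and erratic. For GFP in hyphae, they are a reasonable starting point whose benefit we must verify.

Expansion will be validated first. One fixed batch will receive uninhibited Lallzyme without prior detergent. Its gels will be digested for 30 minutes at 37°C with 0.2% Triton and proteinase K at 3 U/ml and above, as assayed on casein. Conditions giving warped hyphae or inconsistent enlargement will be excluded regardless of brightness.

We will then measure GFP retention with and without 0.05% fresh glutathione during gelation, going no higher because excess softens the gel. Any change of wall enzyme or lot will trigger a new titration. Eisosome spacing will be analyzed only from the brightest uniformly expanding condition.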